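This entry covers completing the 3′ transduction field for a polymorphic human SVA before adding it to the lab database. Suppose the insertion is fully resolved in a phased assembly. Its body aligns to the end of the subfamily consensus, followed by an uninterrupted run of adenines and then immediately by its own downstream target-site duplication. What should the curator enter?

1. Look between the SVA body and its downstream duplication. Length and uniqueness filters lose transductions when extra sequence lies there, since it can be just 9 bp or match several loci.

2. Note that this interval contains only adenines. There is no segment for a filter to discard or for you to compare with source flanks.

3. Record the tail length and the duplication as usual, because that duplication belongs to the insertion site itself.

4. Enter "no 3′ transduction" and move to the next record.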